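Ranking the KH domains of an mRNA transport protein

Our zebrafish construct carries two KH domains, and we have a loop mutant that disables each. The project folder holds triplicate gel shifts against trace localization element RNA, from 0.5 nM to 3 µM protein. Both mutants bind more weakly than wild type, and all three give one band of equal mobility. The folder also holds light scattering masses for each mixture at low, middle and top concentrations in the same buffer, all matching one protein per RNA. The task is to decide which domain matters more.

A hasty ranking would credit a domain with energy that really reflects assembly, if its mutant bound as a multimer while wild type bound as a monomer. That risk arises when binding domains also mediate self-association, and the warning signs are a slower mutant band and a mass that grows with protein concentration. These complexes stay at one protein per RNA throughout, so the standard analysis applies.

1. Measure the bound and free signal in each lane and calculate bound/(bound + free). Taking a fraction corrects for uneven loading.
2. Fit each replicate to fraction bound = [protein]/(Kd + [protein]). This model suits a 1:1 complex with RNA well below Kd.
3. Calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] for each mutant, using RT = 0.592 kcal/mol at 25 °C. Matching stoichiometry makes this comparison valid, and additional sizing would only repeat what the folder shows.
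4. Rank the domains by ΔΔG, since the larger penalty marks the more important set of contacts. Include the replicate uncertainty so that nobody mistakes noise for a difference.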